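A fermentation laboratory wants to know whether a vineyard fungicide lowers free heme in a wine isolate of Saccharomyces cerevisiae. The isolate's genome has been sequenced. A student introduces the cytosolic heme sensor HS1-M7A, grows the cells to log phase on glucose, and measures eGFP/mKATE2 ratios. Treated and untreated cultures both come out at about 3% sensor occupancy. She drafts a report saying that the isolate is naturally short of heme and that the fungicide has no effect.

**Question 1. Does 3% occupancy show heme deficiency?**

It does not. The familiar 20-50% comes from S288C derivatives, in which a transposon partly disables the transcription factor Hap1. Functional Hap1 keeps free heme much lower in healthy cells, so M7A is usually nearly empty. She should look up HAP1 in the genome sequence first and measure total heme separately.

**Question 2. If HAP1 is intact, what do the matching readings say about the fungicide?**

They cannot exclude depletion, because an almost empty sensor has no room to fall. She should repeat the experiment with high-affinity HS1. Although saturated in S288C, it is about 70% occupied in W303, which has functional Hap1.

**Question 3. How can she confirm that HS1 suits this isolate?**

The W303 figure rests on few cultures and may not transfer, so she needs a pilot with both sensors in untreated cells. For each, she obtains R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells, then converts the ratio R to occupancy as (R − R_empty)/(R_full − R_empty). She keeps the sensor whose downward range most clearly exceeds replicate noise.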